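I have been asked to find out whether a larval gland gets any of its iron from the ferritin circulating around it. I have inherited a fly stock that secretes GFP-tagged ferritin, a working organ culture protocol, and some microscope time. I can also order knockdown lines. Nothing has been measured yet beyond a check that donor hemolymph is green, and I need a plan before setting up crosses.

Ordinarily I would soak normal glands and look for GFP, but a blank would tell me nothing. Per iron atom, ferritin could be a thousandfold fainter than tagged transferrin, and the tag might spoil uptake.

So I need iron-starved glands with working vesicle traffic, which AGBE knockdown gives me. I will add untagged hemolymph and see whether their red fluorescence and Alas levels sink below those in medium alone. If that takes iron-fed donors, holds after transferrin knockdown, and does not happen with free iron, I will have indirect evidence for ferritin.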